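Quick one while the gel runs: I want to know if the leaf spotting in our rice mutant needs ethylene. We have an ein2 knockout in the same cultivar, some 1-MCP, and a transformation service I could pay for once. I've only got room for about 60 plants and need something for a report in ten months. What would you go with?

I'd start 1-MCP now to get a result for the report, and cross to ein2 alongside it for genetic confirmation. Getting from sowing the parents to F2 seed takes about eight months, too tight to rely on alone.

Use about six plants each of mutant and wild type, treated and mock. Starting before spots appear, give 1 to 2 ppm overnight in a sealed box every three days or so, since plants make new receptors. Box the controls separately, and measure spotted area on leaves of the same age. Check that your dose blocks ethylene or ACC responses in spare seedlings, or a negative result will mean little.

Stagger the parents' sowings so flowering overlaps, and keep three or four confirmed F1s. If your mutation is recessive and unlinked, one F2 in 16 will be double, so genotype about 100 seedlings in a tray and pot only the doubles and a few of each control genotype. Choose spotting controls with two working copies of EIN2, in case losing one already reduces spots. Clean doubles alongside spotted siblings would show that spotting needs ethylene signalling.

Pay for CRISPR of EIN2 in your mutant instead if the genes are tightly linked or spots only appear near heading. Decide now, as biallelic T0 plants often take four to six months, and ask for unedited regenerants as controls.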